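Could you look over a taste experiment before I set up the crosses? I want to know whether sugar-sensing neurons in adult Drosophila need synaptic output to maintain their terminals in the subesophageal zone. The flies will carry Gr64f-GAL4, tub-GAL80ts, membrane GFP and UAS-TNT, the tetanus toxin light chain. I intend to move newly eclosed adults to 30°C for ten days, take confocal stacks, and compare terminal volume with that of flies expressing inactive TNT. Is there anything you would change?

Age the adults in the cold first, then give them the coolest, shortest induction that blocks transmission. TNT can injure axons even when expression starts in adulthood. Young flies are more vulnerable, and higher temperatures produce more toxin, so your schedule could give you terminals that are small because they are damaged. Inactive TNT would not expose the mistake, since it neither silences nor injures.

1. Raise the crosses at 17°C, and leave the adults there for about eight days after eclosion. The wait lowers their susceptibility.
2. Transfer them to 27.5°C for about four days, and dissect around day 12. Any longer induction needs separate validation.
3. Put the inactive-TNT flies through identical transfers.
4. Before the main experiment, pilot a few ages, temperatures and durations around this schedule. Code the stacks and score the GFP-labeled axons for beading, fragmentation and loss before measuring any volumes. If you find damage, start older, induce cooler or stop sooner.
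5. Check that output is blocked, because gentle induction may leave some release intact. Loss of proboscis extension to sucrose is a useful first test, and imaging downstream responses is more direct. Adopt the mildest condition that gives a block.
6. Compare raw terminal volumes between active and inactive TNT. Scaling each genotype to its own median would erase the difference you want to measure.

The pilot matters especially for you. These starting values come from practical experience with a single olfactory neuron class, and they reduce damage without being known to eliminate it. Your taste driver may express more or less strongly.

When you write this up, describe any effect as a consequence of blocking release in mature adults. TNT can stop neuropeptide secretion as well as acetylcholine release, and this schedule cannot tell you about the first days after eclosion.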